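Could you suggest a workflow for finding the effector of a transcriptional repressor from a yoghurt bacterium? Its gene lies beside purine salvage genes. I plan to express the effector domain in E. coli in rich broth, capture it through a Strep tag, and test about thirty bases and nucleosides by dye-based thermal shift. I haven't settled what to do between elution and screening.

Start from the overlap between what you'll add and what your sample will have been steeped in. When the background delivers an input, the control gets some too, and the input's effect is underestimated. Microbiologists meet this when a protein digest in their medium delivers iron: bacteria thrive without any added iron carrier, so a good carrier looks worthless.

Both your broth and your host contain purines. A domain that grips one tightly might keep it through the column, and you would cross the real effector off your list.

I can only suspect this for your repressor, but there is a precedent in solute binding proteins. Purified conventionally, they can give a flat result with millimolar true ligand, then move by roughly 10 °C after exhaustive dialysis, probably because a host metabolite has finally escaped. Theory says that a large excess should stabilise occupied protein anyway, but I wouldn't skip stripping on that argument.

Keep a small, briefly desalted portion, and put the remainder through four successive dialyses with strong stirring. Screen both at 20–40 µM with 1–2 mM compounds, as solubility allows. If my suspicion is right, stripping should lower the baseline melting temperature and reveal or enlarge a shift. Retest those thirty on stripped protein before buying any others.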